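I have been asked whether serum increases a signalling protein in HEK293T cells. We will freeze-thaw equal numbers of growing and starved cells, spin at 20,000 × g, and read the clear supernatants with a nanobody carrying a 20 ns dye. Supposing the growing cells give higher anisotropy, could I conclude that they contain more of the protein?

I would be comparing two groups on an indirect measure, although they differ in other things that feed it. The group with more of a hidden contributor then gets credit for more of the named property. Learning experiments have this problem: choosing the poorer option counts as exploration, so people who cling to an old favourite after rewards switch look adventurous.

Anisotropy reports slow tumbling, whatever causes it. Growing cells generally carry more RNA, so I could announce an induction that never occurred.

Soluble DNA and RNA remain in freeze-thaw supernatant, however clear, and are my first suspect for a raised reading, probably through viscosity. Before concluding anything, I will lyse with 5 mM MgCl2 and no EDTA, digest with a Benzonase-type nuclease for 90 minutes at 37 °C, and then spin. I will check by immunoblot that the target survives, and subtract each lysate's reading with an irrelevant nanobody bearing the same dye. A real increase should persist.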